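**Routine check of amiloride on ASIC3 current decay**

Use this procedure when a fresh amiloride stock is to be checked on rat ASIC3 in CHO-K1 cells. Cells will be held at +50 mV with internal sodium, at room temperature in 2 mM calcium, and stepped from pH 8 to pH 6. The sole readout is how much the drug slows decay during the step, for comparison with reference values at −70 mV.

The decay arises as channels opened by acid enter the desensitized state, and amiloride slows that process. Holding voltage matters when the readout is the drug's shift in steady-state desensitization after mild acid conditioning, which is almost absent at +50 mV with internal sodium. This check measures only slowing of open-state desensitization, which is the same at negative and positive voltages.

1. Rest the cell at pH 8 between steps, so that each response starts with recovered channels.
2. Record pH 6 responses until their time course is stable, because drift could be mistaken for a drug effect.
3. Repeat with amiloride at the reference concentration. Keep calcium and flow unchanged, so that the drug is the only difference.
4. Fit every decay the same way and divide the drug time constant by the control value. This makes each cell its own control.
5. Wash out and repeat the control step to confirm that the slowing reverses.

No second voltage is needed. Record at +50 mV and compare the fold slowing directly with the reference.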